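Anyone attaching dye to virus-like particles would assume that a bright preparation means bright particles. I've been reading that a minority of co-purified cell vesicles can take nearly all the label, probably because their membranes offer more suitable proteins. The bulk fluorescence is real, but little of it belongs to the intended particles.

What I take from this is that a sum named after one contributor overstates it, most severely when its true share is small.

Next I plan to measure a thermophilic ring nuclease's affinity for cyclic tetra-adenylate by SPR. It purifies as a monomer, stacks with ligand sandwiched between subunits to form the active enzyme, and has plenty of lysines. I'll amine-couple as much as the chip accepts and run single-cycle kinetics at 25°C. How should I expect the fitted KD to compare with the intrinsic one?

My first guess was tighter, because of the sandwich. But my off-rate is a sum too. Total ligand loss corresponds to bulk fluorescence, intact release to the virus-like particles, and cleavage to the vesicles. Packed subunits probably assemble and cut, and the products wash away.

Roughly, apparent KD is (koff + f × kcat)/kon, where f is the fraction of bound ligand in active stacks. A tight binder has a tiny koff, so even sluggish cleavage at 25°C could dominate. I should expect binding to look weaker. For this kind of protein the gap can reach about fiftyfold, with no evident tightening from stacking, though that's no correction factor.

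Unlike dyed particles, my two contributors can't be imaged separately, so I must suppress one. I'll prepare six surfaces from twofold dilutions spanning 1 µM to 30 nM, and inject 0.1 to 200 nM of native ligand or its fully 2′-fluoro analogue, checked for stability by HPLC. The native KD should fall and level off as the surface thins. I'll report that plateau, provided the analogue matches it.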